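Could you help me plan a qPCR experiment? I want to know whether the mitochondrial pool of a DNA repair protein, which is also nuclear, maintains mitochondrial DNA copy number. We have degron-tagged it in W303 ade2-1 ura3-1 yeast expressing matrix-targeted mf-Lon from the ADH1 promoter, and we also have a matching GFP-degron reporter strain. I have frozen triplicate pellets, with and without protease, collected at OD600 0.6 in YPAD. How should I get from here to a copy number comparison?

Grow new cultures first, because those pellets probably still contain your protein. In ade2 yeast, mf-Lon gives detectable degradation only when adenine becomes limiting and growth slows. ADH1 expression does not bypass this, so unchanged copy number in exponential YPAD cultures would tell you little about the target.

1. Prepare 0.67% yeast nitrogen base without amino acids, 2% glucose, 380 mg/L leucine, 76 mg/L each of the other standard amino acids and uracil, and 7.6 mg/L para-aminobenzoic acid.
2. Grow your strain at 30°C in this medium with 50 mg/L adenine to OD600 1.2–1.5. Include the reporter, protease-free controls and a protease-only strain with no degron. Save uninduced samples.
3. Wash the cells and resuspend at about OD600 3 in medium with 1% glucose and 0–2 mg/L adenine. This is the step that starts depletion. Keep a parallel culture in high adenine.
4. Sample hourly on the first run. Expect loss after 2–3 hours, and plan to collect all strains at about 4 hours.
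5. Before harvesting, look for reddening and confirm that the reporter has dimmed against its controls.
6. Isolate mitochondria, treat them with proteinase K and blot for your protein. Its nuclear pool could hide the loss in whole-cell extracts. The adenine dependence rests mainly on reporter imaging, so your target needs this direct check.
7. Once loss is confirmed, run mitochondrial and nuclear amplicons on total DNA. With efficiencies near 100%, relative copy number is 2^(nuclear Ct − mitochondrial Ct). Compare against the identically shifted protease-only strain, since the protease itself can change mitochondrial DNA levels.

ADH1-driven protease also alters nucleoids and mildly impairs respiratory growth. For the definitive experiment, replace the PIM1 coding sequence with the targeted protease. That version is gentler but less efficient, so verify depletion again.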